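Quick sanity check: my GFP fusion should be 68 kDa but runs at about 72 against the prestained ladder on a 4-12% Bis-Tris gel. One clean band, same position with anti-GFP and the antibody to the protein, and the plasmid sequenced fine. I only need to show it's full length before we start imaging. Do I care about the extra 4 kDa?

No, I wouldn't worry about it. A 4 kDa difference is about 6%, well within the accuracy of sizing by SDS-PAGE. Prestained markers are only approximate, and their apparent weights shift between Tris-glycine and Bis-Tris gels, and even between MOPS and MES buffers. Proteins also run a little off their calculated mass depending on their composition.

A single band near the expected size, recognised by both antibodies and expressed from a sequenced plasmid, is good evidence that the fusion is full length. The thing that would compromise your imaging is free GFP at around 27 kDa, so provided that region was on your anti-GFP blot, you've covered it.

Save the uncropped blots for the supplement and start imaging.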